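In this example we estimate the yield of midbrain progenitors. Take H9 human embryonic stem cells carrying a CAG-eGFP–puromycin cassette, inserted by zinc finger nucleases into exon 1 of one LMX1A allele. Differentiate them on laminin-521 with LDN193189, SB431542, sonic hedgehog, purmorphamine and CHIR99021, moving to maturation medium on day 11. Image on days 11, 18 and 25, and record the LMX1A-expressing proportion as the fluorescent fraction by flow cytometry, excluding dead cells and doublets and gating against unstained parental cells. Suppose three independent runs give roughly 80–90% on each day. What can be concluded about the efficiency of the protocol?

The fluorescence begins with transcription of eGFP, which here is driven by CAG, a strong constitutive promoter. Placing the cassette in LMX1A sets its location but does not make it depend on the LMX1A promoter. Undifferentiated cells should already be green, as should their descendants, whether midbrain, forebrain or non-neural.

Nothing downstream restores specificity. Excluding dead cells and doublets cleans up the population, while gating against parental cells merely separates cells expressing the cassette from cells without it. The negative 10–20% could reflect silencing, dim cells or a mixed starting line, and could include true LMX1A-positive progenitors. The mismatch is therefore large enough to explain the entire result, since a failed differentiation could also give 80–90% on all three days. Disruption of one LMX1A allele might affect differentiation, but that is secondary.

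Nothing can be concluded about the protocol's efficiency from these figures, which show only that most surviving cells keep expressing CAG-eGFP. Running undifferentiated targeted cells through the cytometer should confirm this. Yield should instead be measured by staining for LMX1A with FOXA2 and OTX2, alongside cell counts, or with a validated promoterless knock-in reporter.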